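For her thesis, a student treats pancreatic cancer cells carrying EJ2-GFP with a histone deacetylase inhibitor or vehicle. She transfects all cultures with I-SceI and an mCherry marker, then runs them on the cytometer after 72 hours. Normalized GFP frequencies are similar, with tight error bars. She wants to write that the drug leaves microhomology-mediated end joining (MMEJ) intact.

**1. Does her precision justify that sentence?**

No. Suppose true repair dropped from 2% to 1% while the drug turned another 1% of cells green independently of I-SceI. Every replicate would still read about 2%, and dividing by mCherry would not expose the loss.

**2. Which experiment should come next?**

She should cross drug and vehicle with the presence and absence of I-SceI, keeping dose and timing equal. Little is known about how often drugs raise background, so only her own nuclease-free cultures can settle it. If they match, her comparison is reasonable. An increase that is sizable beside the nuclease-induced signal makes it confounded. A polymerase theta inhibitor control cannot answer this, because it only validates the reporter.

**3. How can she resolve a confounded result?**

She should pretreat reporter-free cells for two hours and introduce a pre-cut, non-replicating MMEJ plasmid with mCherry, running intact reporter in parallel for both treatments. After 24 hours, she checks that the cell cycle is unchanged and calculates F = (reporter-positive count × mean intensity)/(mCherry-positive count × mean intensity). Percent repair equals 100 × F(cut)/F(intact). A decrease under drug suggests, but cannot establish, inhibition at chromosomal breaks.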